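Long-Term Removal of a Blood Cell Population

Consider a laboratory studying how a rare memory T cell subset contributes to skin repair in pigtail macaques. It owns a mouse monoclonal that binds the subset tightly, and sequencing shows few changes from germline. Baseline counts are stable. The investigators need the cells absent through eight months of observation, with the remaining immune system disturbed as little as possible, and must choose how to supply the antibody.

The sensible first candidate is a simple chimera expressed from muscle. Join the unaltered mouse variable domains to macaque constant regions, using tagged IgG1 with half-life-extending LS substitutions. Express the chains, linked by furin-P2A, from a CMV enhancer/chicken beta-actin promoter, with three miR-142 target sites in the 3′ untranslated region. Verify expression and allotype binding, then divide 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites in seronegative animals. Omit immunosuppression.

Experience with vectored HIV antibodies suggests that anti-drug antibodies would soon eliminate such a foreign protein. Those molecules, however, are exceptionally mutated and can be poor guides to an ordinary monoclonal. Precautions also have costs, since framework grafting may weaken binding and immunosuppressants alter T cells. Reserve both for cases in which rising anti-drug antibodies accompany collapsing serum levels and target recovery.

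The design can sustain depletion for most of a year in rhesus macaques, but its generality is unproven. A small pigtail pilot should track all three measurements and use tag staining to exclude receptor masking.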